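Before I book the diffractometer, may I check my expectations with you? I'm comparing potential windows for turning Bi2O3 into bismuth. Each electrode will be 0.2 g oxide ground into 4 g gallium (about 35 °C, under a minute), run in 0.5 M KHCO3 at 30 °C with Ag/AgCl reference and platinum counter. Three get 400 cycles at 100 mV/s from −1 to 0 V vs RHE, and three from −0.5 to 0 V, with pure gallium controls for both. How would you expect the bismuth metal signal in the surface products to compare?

Liquid gallium carries a thin oxide skin that separates it from embedded particles and the electrolyte. That skin is stable down to roughly −0.5 V vs RHE, so sweeping to −1 V should repeatedly strip and rebuild it, changing the surface tension, stirring the metal and exposing fresh Bi2O3. The narrower window should leave it largely intact.

Could gallium make the bismuth by itself? Thermodynamically it can, but under a minute of grinding at 35 °C gives little opportunity, and the gallium oxide formed impedes further reaction. Both sets also share that starting background. Any chemical reduction enabled by stripping the skin would still be an effect of the window you chose.

So I'd expect clearly stronger bismuth peaks from −1 to 0 V, helped by its longer run (about 133 versus 67 minutes). From −0.5 to 0 V, expect a weak signal, since exposed Bi2O3 can still be reduced there, with more oxide remaining. The pure gallium controls should show no bismuth. Go ahead and book it.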